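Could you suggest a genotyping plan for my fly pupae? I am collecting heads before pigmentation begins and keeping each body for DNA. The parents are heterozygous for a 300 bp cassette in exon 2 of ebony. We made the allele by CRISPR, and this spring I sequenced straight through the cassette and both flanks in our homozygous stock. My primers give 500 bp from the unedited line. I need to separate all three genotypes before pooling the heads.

Your existing primers should do the job in an ordinary flanking PCR.

An insertion in ebony exon 2 does bring a warning to mind. The classical e^1 allele is annotated that way, yet dark homozygotes can give wild-type-sized products across the site. A flanking assay then calls everything wild type, and adding a transposon primer still cannot separate homozygotes from heterozygotes. Findings differ among laboratories, so anyone with e^1 should test their own dark adults. Those who just need loss of function can use e^11, which has a deletion of about 500 bp and no detectable protein despite elevated mRNA.

That problem comes from trusting a description that the stock may not match. You have read through your cassette in the very stock you are using, so you have no reason to change alleles or map it again.

1. Give each head and body the same number, and extract each body separately so that every call leads back to one animal.
2. Prepare an unedited control, a homozygote and a known heterozygote by the same extraction. Include a water blank to reveal contamination.
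3. Amplify with your flanking pair, allowing enough extension time for 800 bp. That is the normal 500 bp plus the 300 bp cassette.
4. Run the products on a 1.5% agarose gel and read the controls first. The heterozygote must show both bands. The shorter product can dominate, which here would make a heterozygote look wild type.
5. Score 500 bp alone as wild type, 800 bp alone as homozygous, and both as heterozygous. Repeat empty lanes before assigning them.
6. Check that the totals approach 1:2:1, allowing for chance and any difference in survival.

Once the controls read correctly, pool the heads by genotype and continue with your measurements.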